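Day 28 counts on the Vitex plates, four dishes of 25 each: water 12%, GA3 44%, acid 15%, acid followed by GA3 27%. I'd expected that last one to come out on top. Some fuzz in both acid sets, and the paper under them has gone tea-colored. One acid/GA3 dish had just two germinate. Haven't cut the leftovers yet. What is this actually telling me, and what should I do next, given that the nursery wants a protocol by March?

GA3 is helping on plates, which points to physiological dormancy, but don't drop the acid yet. With stony seed, the ranking can reverse in pots, possibly because dishes hold GA3 against the seed, while watering washes it away before enough crosses an unscarified stone. That's uncertain for Vitex, so check in nursery mix.

The fuzz and brown paper fit damaged, leaking tissue or poor rinsing, though charred fruit wall can also stain, and wet dishes favor mold. Don't read much into the 27%: without the bad dish it's about 33%, and four dishes can't cleanly separate that from 44%.

1. Cut the leftovers now, dish by dish. Mushy seed mainly in the acid sets suggests injury (shorten the acid soak), firm white seed means remaining dormancy, and empties throughout mean a poor lot. Recalculate germination per filled seed, since 44% may be near your ceiling.
2. Sow all four treatments now in nursery containers with normal mix and watering, at least 70 seeds each. Neutralize, wash and dry between acid and GA3. Count healthy seedlings for at least two months and choose on that, because GA3 can produce leggy seedlings and plates can overstate emergence.
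3. If plenty of leftovers are firm, also compare water, your current GA3 rate and double that rate, each with zero, four and eight weeks of moist chilling at 4 °C. Including 28 days for germination, that takes 12 weeks, so omit the longest chill if time is short.
4. Disinfect first in 1% sodium hypochlorite for ten minutes and rinse well. Use four dishes of 50 if seed allows, with pots alongside.

If nothing does better in mix by March, give the nursery your present GA3 soak, setting the sowing rate from pot emergence. If empties are the problem, change seed lots or use softwood cuttings.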